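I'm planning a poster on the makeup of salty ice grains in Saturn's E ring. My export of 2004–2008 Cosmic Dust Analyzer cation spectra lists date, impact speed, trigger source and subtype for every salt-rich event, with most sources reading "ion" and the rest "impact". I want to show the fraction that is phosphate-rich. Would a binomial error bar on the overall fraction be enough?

Your trigger column contains two kinds of recording, and an error bar won't capture the difference between them. In these data, the spectra recognized as phosphate-rich sit mainly in the smaller, impact-triggered group. Pooling everything yields a fraction nearly threefold below the one from that group alone.

Make a table of subtype against trigger source, then calculate two values. The first is all phosphate-rich spectra over all salt-rich spectra. The second is impact-triggered phosphate-rich spectra over impact-triggered salt-rich spectra. Give each fraction p its own standard error, √[p(1−p)/N], where N is the denominator you used for it.

Which value is closer to the truth remains open. Ion-triggered recordings usually lack the Na⁺ line, which might leave phosphate-rich spectra unrecognized and make the pooled value too low. Alternatively, these grains might trigger on impact more easily, making the restricted value too high.

Put two labeled bars on the poster, and write a headline that is true of either bar.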